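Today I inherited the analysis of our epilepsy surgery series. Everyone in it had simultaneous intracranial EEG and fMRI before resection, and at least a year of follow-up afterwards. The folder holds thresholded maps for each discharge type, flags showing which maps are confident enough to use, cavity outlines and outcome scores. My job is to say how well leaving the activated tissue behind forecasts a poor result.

Above all, I must split the spared-peak maps by whether any significant activation was resected. Only those with none removed should forecast a poor result. The others stay indeterminate, outside my main comparison with resected-peak maps.

Electrode artefact may make the crucial cluster look minor, which would explain why removing a weaker one often goes well. Lumping everything together could turn a dependable forecast into one that is right little more than half the time.

Support for this is modest and differs across labs, so I'll calculate negative predictive value both ways in our series.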